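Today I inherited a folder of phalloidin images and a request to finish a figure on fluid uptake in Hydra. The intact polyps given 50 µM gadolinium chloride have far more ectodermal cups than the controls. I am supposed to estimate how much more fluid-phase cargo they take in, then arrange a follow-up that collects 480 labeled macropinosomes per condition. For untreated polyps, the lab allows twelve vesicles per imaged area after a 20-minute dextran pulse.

A quick answer would report the fold increase in cups as a fold increase in uptake, and then shrink the follow-up by the same factor. These images support neither step. A fixed sample shows how many cups were open at one moment, which also rises when cups last longer. It cannot tell me how many closed around fluid.

With this treatment, intact Hydra show no detectable rise in filled macropinosomes after a 20-minute pulse. I will label the panel as cup abundance and budget 480 / 12 = 40 polyps for each condition, imaging one such area per polyp.

For the uptake estimate, I will give both groups 5 µg/ml pHrodo dextran side by side, wash them, and image as soon as they relax in 2% urethane, which is toxic to cells. Four independent preparations of ten polyps per condition will cover it, with polyps nested within preparations in the analysis.

Existing uptake evidence is too sparse to exclude a modest effect, so I will report an interval and check the yield after the first batch.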